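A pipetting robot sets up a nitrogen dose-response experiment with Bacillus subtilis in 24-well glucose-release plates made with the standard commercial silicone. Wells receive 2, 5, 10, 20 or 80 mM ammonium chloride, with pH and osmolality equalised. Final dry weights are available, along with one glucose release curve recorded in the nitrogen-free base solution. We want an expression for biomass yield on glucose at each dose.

Glucose appears as water enters the silicone and dissolves embedded crystals, giving a burst m0 followed by a steady rate v. Hence m = v × t + m0. However, measurable v depends on ammonium concentration A, falling to about half by 20 mM and then flattening, perhaps because ammonia reacts with glucose inside. Therefore yield = biomass gained / [v(A) × t + m0]. Substituting the nitrogen-free rate roughly doubles the denominator at high doses. So fit both parameters from cell-free time courses in each actual medium, using your own plate type, since a reformulated high-release silicone shows almost no such dependence.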